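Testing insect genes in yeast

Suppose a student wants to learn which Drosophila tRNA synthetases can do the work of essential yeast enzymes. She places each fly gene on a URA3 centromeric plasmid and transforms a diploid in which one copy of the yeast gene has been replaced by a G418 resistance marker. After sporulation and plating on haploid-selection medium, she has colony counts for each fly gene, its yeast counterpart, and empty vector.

These counts can establish success, given a clear excess of plasmid-dependent colonies. They cannot establish failure. Selection plates may overlook about a third of true complementation, including weak rescue and occasionally rescue by the yeast gene itself. Every remaining construct therefore requires tetrad analysis with both controls.

Spores are dissected onto nonselective medium, grown for about a week, and replica-plated. A rescued spore resists G418, grows without uracil, and fails on 5-FOA. Small colonies qualify, as do third survivors, because plasmid inheritance is incomplete. Sampling starts at twenty tetrads and is adequate when roughly fifteen wild-type spores carry the plasmid.

Recurrent rescue demonstrates complementation, which is termed partial when colonies are consistently smaller than those supported by the yeast gene. Its absence from an adequate sample counts as a negative. Either verdict requires that the native gene rescue and that empty-vector deletion spores die. Even then, a negative may reflect expression or localization.

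The size of the undercount is poorly established, and findings vary between laboratories. Investigators should check it by listing the two assays separately and counting reversed negatives.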